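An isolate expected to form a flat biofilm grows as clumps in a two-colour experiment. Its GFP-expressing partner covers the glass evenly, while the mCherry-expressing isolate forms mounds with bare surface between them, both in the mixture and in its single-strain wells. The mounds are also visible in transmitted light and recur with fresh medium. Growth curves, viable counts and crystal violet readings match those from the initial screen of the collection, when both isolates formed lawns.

My best bet is that the isolate changed when it was labelled, assuming the initial screen used untagged strains. Either the mCherry construct or its selection is promoting aggregation, or you picked a sticky variant during transformation. A construct can make one isolate clump and leave another unchanged, though how often is unknown. Mounds in single-strain wells rule out the partner, and transmitted light shows they are real. Growth curves, counts and crystal violet can all stay normal, since they say little about how cells are arranged.

The quickest test is to grow the untagged parent from the original freezer stock beside your current clone and three independent mCherry clones. Use the same glass, medium and inoculum, leave out antibiotics, and compare them in transmitted light at your usual time point. Add an empty-vector version if you have one, plus your current clone with antibiotic if you normally use it. Meanwhile, build this isolate with GFP and its partner with mCherry.

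If only your current clone forms mounds, it probably carries a secondary mutation, so replace it. Wrinkled or unusually red colonies on Congo red agar would support that. If all the mCherry clones do it while the parent lies flat, blame the construct. The simplest fix is to swap colours, provided both new strains, grown alone, match their parents in form, coverage and thickness over three independent runs. Exclude any mixture containing an altered strain, rather than averaging the two pairings.

If the swap fails, a flat empty-vector control points to the protein or its expression level, so try a weaker promoter, a single-copy insertion or mScarlet-I, while a clumping one calls for another backbone or resistance marker. Image any replacement against its parent too. If mounds appear only with antibiotic, omit it during the assay and check that the label is retained.

Should the parent form mounds too, look at what differs from the screen, especially the surface. Crystal violet screens usually use polystyrene, and a strain that coats plastic may grip glass poorly. Compare the two directly, and move to polymer-bottomed imaging dishes if that restores the lawn.

Hold off interpreting the mixed patterns as an interaction until this is settled. If you need images meanwhile and the parent lies flat, pair it with the GFP partner and counterstain with a red nucleic acid dye such as SYTO 62, scoring red-only cells as the parent.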